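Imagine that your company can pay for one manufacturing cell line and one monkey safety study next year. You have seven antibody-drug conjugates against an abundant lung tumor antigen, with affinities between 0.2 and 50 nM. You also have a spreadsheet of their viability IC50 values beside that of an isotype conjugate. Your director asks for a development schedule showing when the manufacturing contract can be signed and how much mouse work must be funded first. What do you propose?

That schedule depends on how you choose the molecule, and your most expensive mistake could be deleting the spreadsheet rows that resemble the isotype.

Think about what kills those cells. With a potent payload, pinocytosis and free drug are enough at quite low concentrations. Take the isotype's IC50 as C and calculate occupancy as C/(C + Kd). Suppose C is 0.5 nM. Ignoring avidity, your tightest binder occupies about 70% of its target and your weakest about 1%. The weakest never had a chance to show selectivity. Yet in a tumor it may travel farther from vessels and be cleared more slowly through the target. Even a forgiving cutoff can therefore eliminate the winner.

So budget for six steps. First, confirm conjugate quality, internalization, and specific cell binding after conjugation, titrating well above Kd, and advance everything that passes. Second, use viability with isotype and antigen-negative controls to characterize payload sensitivity and background. If you cannot afford seven candidates, preserve diversity in affinity and epitope.

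Third, run xenografts with equimolar dosing, matched drug loading, and an isotype arm. Fourth, and protect this money above all, reduce doses about threefold until the candidates separate, following regrowth for six to seven weeks. A short experiment at a high dose can easily end in a tie.

Fifth, stain tumors for human IgG at 24–72 hours, and track circulating antibody for three weeks or more, because clearance differences can appear late. Sixth, select on durable low-dose control and tolerability. Put the contract after that decision, and leave room for a payload change, since the mouse winner may prove too toxic in monkeys.

Do not leave thinking that weaker is always better. The evidence is slim, and sparse antigens, blood cancers, or payloads without bystander activity may behave differently. Your dose series is how you find out.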